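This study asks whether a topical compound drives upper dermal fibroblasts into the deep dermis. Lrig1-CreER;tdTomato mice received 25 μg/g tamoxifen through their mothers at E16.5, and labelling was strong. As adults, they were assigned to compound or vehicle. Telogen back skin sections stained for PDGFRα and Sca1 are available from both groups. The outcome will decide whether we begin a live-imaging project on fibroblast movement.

The endpoint will be excess reticular labelling over identically induced vehicle controls. Deep label alone cannot demonstrate movement, because efficient induction already marks reticular fibroblasts, abundant sheath cells and occasional Sca1+ cells among adipocytes. Only sparse induction stays mainly in arrector pili and dermal papilla.

For each mouse, we will divide tdTomato+ PDGFRα+ reticular cells by all PDGFRα+ reticular cells, excluding follicle sheaths. The baseline is poorly established, so our controls will define it. Live imaging will proceed only if the treated group clearly exceeds that baseline, allowing for variation between animals.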